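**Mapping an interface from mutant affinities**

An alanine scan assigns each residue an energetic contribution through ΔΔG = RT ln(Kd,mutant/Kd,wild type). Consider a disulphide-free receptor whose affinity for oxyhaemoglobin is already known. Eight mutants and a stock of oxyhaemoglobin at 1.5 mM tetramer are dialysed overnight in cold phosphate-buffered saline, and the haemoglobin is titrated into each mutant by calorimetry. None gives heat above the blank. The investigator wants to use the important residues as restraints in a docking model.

These traces cannot yet supply restraints. Concentrated oxyhaemoglobin kept overnight without reductant can give false negatives even at 4 °C, probably because autoxidation products damage binding surfaces. Harmless substitutions then appear essential, and the model inherits the error.

Repeat the scan with fresh proteins, dialysed against buffer containing newly added 1 mM β-mercaptoethanol (70 μL per litre). Later addition may not restore activity. Titrate about 1.3 mM tetramer into 130–200 μM receptor, using 2 μL injections at 25 °C, and subtract a full haemoglobin-into-dialysate blank. Alternatively, gel-filter both partners and promptly titrate 600–800 μM receptor into 20–40 μM haemoglobin, with a receptor-into-buffer blank.

Support for the reductant requirement is narrow, so run the wild type against both the original and the new haemoglobin. Binding to the new preparation alone identifies a handling fault, which a visible spectrum can miss.

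Calculate ΔΔG only from preparations that bind the wild type. Examine mutants that remain silent at a second temperature and by pull-down or NMR, since they may retain weak binding.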